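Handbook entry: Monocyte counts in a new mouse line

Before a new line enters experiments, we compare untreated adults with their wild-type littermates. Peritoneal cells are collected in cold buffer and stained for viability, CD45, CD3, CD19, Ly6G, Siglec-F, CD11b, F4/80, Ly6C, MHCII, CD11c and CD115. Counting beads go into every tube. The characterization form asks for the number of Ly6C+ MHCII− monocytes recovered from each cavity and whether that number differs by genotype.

The requested cells are MHCII-negative, and that makes the standard surface gate adequate. CD115 becomes an unreliable guide to lineage among F4/80-low MHCII+ peritoneal cells, where the CD115+ CD11c+ subset holds both monocyte-derived macrophages and apparent conventional dendritic cells. Counting those lineages requires an intracellular RELMα stain. Ly6C+ MHCII− monocytes lie outside that compartment, so proceed as usual, without permeabilization or any correction.

1. Lavage every mouse with the same volume and record what you recover. Note any visible blood, because blood monocytes can inflate a small resting count.
2. Block Fc receptors and stain promptly on ice. Blocking reduces nonspecific binding, and the cold preserves surface CD115.
3. Select live CD45+ singlets and exclude cells positive for CD3, CD19, Ly6G or Siglec-F. This removes T cells, B cells, neutrophils and eosinophils, some of which also carry Ly6C.
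4. Set aside the F4/80-high macrophages, which are abundant and autofluorescent enough to obscure a small population.
5. Among the remaining CD11b+ cells, gate Ly6C+ MHCII− events. Place the MHCII boundary with a fluorescence-minus-one control, because maturing monocytes gain MHCII gradually and the form asks only for those that still lack it.
6. Confirm that the gated cells express CD115 and count them as monocytes. They are expected to be essentially RELMα-negative, so that stain would add nothing to their identification.
7. Multiply the ratio of monocyte events to bead events by the number of beads added, then divide by the fraction of the lavage in the tube. Absolute numbers are preferable because percentages shift when other populations change.
8. Compare genotypes within sex, using each mouse as one observation, and enter the difference with its confidence interval. Include raw event counts, since monocytes are sparse in a resting cavity.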